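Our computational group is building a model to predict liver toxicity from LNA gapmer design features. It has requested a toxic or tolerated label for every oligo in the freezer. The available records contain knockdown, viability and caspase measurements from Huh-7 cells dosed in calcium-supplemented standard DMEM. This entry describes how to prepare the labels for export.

1. Treat existing negatives as unresolved. Glucose lets hepatoma cells survive mitochondrial injury, so the model could learn that harmful oligos are safe.
2. Retest up to 2–3 µM for two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Forcing respiration makes death and caspase activation clearer.
3. Normalize to healthy oligo-free cells in that medium, because galactose affects growth.
4. Assign labels only when toxic and tolerated controls separate, and check them against known animal outcomes, because gapmer validation remains sparse.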